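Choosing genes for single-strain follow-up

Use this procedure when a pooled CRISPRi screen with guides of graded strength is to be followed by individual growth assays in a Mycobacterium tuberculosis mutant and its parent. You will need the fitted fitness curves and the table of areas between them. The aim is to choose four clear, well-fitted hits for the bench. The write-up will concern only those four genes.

1. Rank genes by area as usual. Area can miss already sensitive genes that become more sensitive and lack a dose response, which is why fuller lists also compare fitted fitness at zero guide strength. Here you claim nothing about uncalled genes, so omissions cannot undermine your choices.
2. Retain genes whose 95% posterior interval for area excludes zero, because a large estimate alone may be noise.
3. View the curves over the guide measurements, since you want hits that fit well in both strains.
4. Order constructs for the four clearest.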